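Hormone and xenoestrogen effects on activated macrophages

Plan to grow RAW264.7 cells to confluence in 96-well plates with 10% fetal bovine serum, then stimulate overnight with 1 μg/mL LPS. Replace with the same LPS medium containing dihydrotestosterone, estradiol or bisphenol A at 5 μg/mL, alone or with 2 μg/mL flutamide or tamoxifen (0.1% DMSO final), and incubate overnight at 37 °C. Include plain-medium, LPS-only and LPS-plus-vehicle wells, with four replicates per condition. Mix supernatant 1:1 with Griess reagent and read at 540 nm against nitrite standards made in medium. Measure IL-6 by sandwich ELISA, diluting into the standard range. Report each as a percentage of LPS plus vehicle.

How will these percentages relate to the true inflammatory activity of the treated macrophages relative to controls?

Both assays measure output per well, so cell damage could pass for an anti-inflammatory effect. The doses correspond to roughly 17 μM dihydrotestosterone, 18 μM estradiol, 22 μM bisphenol A, 7 μM flutamide and 5 μM tamoxifen. These are high for receptor pharmacology, but substantial overnight killing by the first four generally takes higher concentrations. Tamoxifen, which accumulates in membranes and lysosomes, has the narrowest margin, although 10% serum binds most of it. A false 30% suppression would require losing about a third of the productive cells beyond any loss in controls, which is unlikely here. Stress from confluence, prolonged LPS, DMSO and the medium change is shared by the reference wells.

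The reagents could also affect detection. Phenol red absorbs near 540 nm at culture pH, but the acidic Griess reagent largely removes that colour, and standards in medium account for the remainder and for serum. The test compounds do not absorb appreciably there, and flutamide's aromatic nitro group does not react as nitrite. Dilution makes interference with the ELISA similarly unlikely. Replacing the medium removes the first night's nitrite and IL-6, so earlier output will not mask a treatment effect.

The percentages should therefore track the true relative nitric oxide and IL-6 output during the treatment night reasonably well, although the two need not move together. They describe the effects of pharmacological doses on already activated macrophages. A viability stain would be a useful confirmation if both readouts collapse in the tamoxifen combinations.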